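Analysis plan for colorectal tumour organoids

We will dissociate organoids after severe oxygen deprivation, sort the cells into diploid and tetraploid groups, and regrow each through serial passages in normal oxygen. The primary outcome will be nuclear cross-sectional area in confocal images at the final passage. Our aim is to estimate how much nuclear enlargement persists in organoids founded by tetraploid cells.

The comparator will be passage-matched diploids sorted from never-hypoxic organoids. Sibling diploids could mask enlargement: in one Ewing sarcoma line, their initially normal nuclei come to resemble the tetraploids' after 6–10 passages, while unexposed diploids stay unchanged. The cause is unknown, and organoids require their own check.

We will therefore measure both ploidies from both oxygen histories after sorting and at the final passage, comparing each group with itself. Shifts in both diploid groups will prompt a technical review. Enlargement of only the exposed diploids will disqualify them as controls.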